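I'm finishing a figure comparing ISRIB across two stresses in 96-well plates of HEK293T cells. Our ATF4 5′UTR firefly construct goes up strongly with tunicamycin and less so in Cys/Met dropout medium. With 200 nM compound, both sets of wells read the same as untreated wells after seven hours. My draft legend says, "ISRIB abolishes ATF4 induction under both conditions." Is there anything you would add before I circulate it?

Add an endogenous ATF4 immunoblot, because the dropout half of that sentence may be wrong. Reporter and protein fall together under tunicamycin. Without Cys/Met, ISRIB can erase the reporter's small rise and still leave ATF4 protein above baseline.

1. Repeat untreated, tunicamycin and dropout conditions with vehicle and ISRIB. Take lysates and luminescence at the same hour, since timing could contribute to a mismatch.
2. Plot fold induction before scaling anything to 100%. Losing a small rise is weak evidence of abolition.
3. For each assay, work out (stressed − stressed with ISRIB)/(stressed − untreated), provided that the denominator is well above noise.
4. Show the values side by side, and word the protein claim from the blot.

If an intermediate band appears, write that ISRIB blocked reporter induction but partly reduced ATF4 protein during starvation. A clean tunicamycin block confirms that your stock is active, and a titration will show whether inhibition plateaus. This behavior is known from only one cell line and concentration, so I can't predict how strong your band will be.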